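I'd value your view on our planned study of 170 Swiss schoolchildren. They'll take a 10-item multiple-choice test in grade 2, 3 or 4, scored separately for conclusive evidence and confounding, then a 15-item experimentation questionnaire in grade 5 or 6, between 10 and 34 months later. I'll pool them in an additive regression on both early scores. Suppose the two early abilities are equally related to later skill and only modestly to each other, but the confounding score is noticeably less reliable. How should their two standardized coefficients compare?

Measurement noise weakens a score's correlation with the outcome by the square root of its reliability, and standardizing does not undo that. Because your two abilities overlap only modestly, the better-measured score will also pick up just a little of the other's credit.

The unequal follow-up could matter, since prediction may be stronger at 10 months than at 34. However, each child has the same interval for both scores, so pooling averages both coefficients over the same delays. Reversing their order would require one ability's predictive value to fade much faster, which nothing here suggests. Mixing grades likewise adds age-related variation to both scores, and including grade and interval as covariates is a reasonable precaution.

The confounding score should therefore have the smaller standardized coefficient, despite being equally important. As a rough illustration, true correlations of 0.4 with later skill and 0.3 with each other, with reliabilities of 0.8 and 0.5, give about 0.32 for conclusive evidence and 0.22 for confounding. With 170 children, that gap is about one standard error of the difference, so your sample could blur it. Report both reliabilities, and do not read the gap as showing that confounding matters less.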